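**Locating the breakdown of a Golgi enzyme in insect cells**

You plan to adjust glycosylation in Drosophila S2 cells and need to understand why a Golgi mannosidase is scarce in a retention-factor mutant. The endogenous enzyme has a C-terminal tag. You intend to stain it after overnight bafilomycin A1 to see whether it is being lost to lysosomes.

**Possible problem.** Extended bafilomycin treatment can partly restore a poorly retained protein in the Golgi, so the image need not identify its usual site of breakdown. Support goes no further than unmeasured staining of GNPTαβ in one human LYSET-knockout line. The comparison below will show whether your fly enzyme behaves similarly.

**Unreliable shortcut.** Cutting the treatment time guarantees nothing. Just one hour shifts some TGN46, a cycling protein, out of the Golgi in HeLa cells.

**Remedy.** Look for arrival in lysosomes with bafilomycin left out.

1. Run untreated mutant and wild-type lysates side by side, probe for the tag, and expose for a long time. Small bands prominent in the mutant are likely breakdown products, but do not identify a compartment.

2. Prepare lysosomes from both untreated lines. The magnetic procedure for human cells uses a 24-hour load of dextran-coated magnetite and a 24-hour chase. Confirm recovery from S2 cells with organelle markers, then blot for full-length enzyme, any processed form and fragments.

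3. Expose a second set of cultures to E64d, leupeptin and pepstatin A for 24 hours, and use them for both lysosome preparation and staining. Do not skip this, because active lysosomes can digest incoming enzyme to below detection. Continue to look for fragments in the untreated set.

4. Co-stain for Golgi and lysosomes in mutants given no drug, protease inhibitors or bafilomycin. Include wild-type cells and a mannosidase knockout, as nonspecific antibody signal can sit beside the Golgi.

**Decision.** Delivery is supported when both treatments give lysosomal staining. When only protease inhibitors do so and bafilomycin gives Golgi staining, rely on the protease inhibitors. When neither does, turn to the lysosome blots. Report delivery if the mutant has surplus enzyme or fragments with or without inhibitors, and otherwise report the route as undetermined.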